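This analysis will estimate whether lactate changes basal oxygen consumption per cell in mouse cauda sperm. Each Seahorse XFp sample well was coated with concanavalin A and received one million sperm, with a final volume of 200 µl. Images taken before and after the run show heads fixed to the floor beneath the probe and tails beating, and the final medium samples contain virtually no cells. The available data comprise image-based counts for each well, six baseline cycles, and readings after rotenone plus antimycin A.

The denominator depends on where the cells are during a reading. The instrument measures a temporary 2 µl chamber at the bottom of the well. When sperm swim throughout 200 µl, only about 1% are inside it, so about eight million must be loaded and rates divided by the number in 2 µl.

Here the sperm stayed bound beneath the probe, and essentially all of them contributed. Ordinary normalization to each well's cell count is therefore correct, and one million is a suitable load. Applying a volume correction would inflate the results about 100-fold.

The analysis will proceed as follows.

1. We will correct against the blanks and inspect the traces for oxygen recovery and baseline drift.
2. We will average the stable baseline cycles and subtract the rate remaining after rotenone plus antimycin A.
3. We will divide that difference by the well's total count of attached sperm.
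4. We will average replicate wells and compare lactate with control within each preparation, treating independent preparations as the biological replicates.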